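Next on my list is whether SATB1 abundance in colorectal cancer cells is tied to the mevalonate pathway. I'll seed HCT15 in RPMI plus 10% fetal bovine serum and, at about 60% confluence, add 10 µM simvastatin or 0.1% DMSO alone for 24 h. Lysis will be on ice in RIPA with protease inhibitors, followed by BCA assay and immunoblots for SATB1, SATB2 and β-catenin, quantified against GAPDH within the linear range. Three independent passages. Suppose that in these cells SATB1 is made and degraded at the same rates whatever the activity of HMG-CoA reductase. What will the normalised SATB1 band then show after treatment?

An immunoblot read within its linear range reports the amount of SATB1 relative to GAPDH, and that amount reflects the balance of synthesis and removal. Simvastatin inhibits HMG-CoA reductase, reducing the supply of sterols and prenyl groups, but if SATB1 synthesis and degradation are indifferent to this, its pool has no direct reason to move.

Could the drug shift the ratio simply by slowing growth? At 10 µM I may see some rounding and fewer cells, but loading equal protein corrects for the lower yield. Any change in dilution by growth over one day should be modest and would act on GAPDH too. GAPDH is also abundant and long-lived, so its share of total protein is unlikely to change much in 24 h.

The normalised SATB1 band should therefore be essentially the same with simvastatin as with DMSO. I expect a treated-to-vehicle ratio near 1, with the three passages showing ordinary blot scatter, roughly 10 to 20%. SATB2 and β-catenin may or may not change, since the supposition covers only SATB1.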